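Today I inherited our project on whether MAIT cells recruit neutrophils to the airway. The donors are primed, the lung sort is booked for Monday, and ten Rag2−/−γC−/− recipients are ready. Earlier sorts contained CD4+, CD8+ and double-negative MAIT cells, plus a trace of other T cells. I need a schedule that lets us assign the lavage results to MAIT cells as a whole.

I must book intraperitoneal anti-CD4 and anti-CD8, 0.1 mg each, for Wednesday and Saturday only, then wait until day 14. Otherwise that trace could become roughly a tenth of the T cells.

My instinct says I will be left with just double-negative cells, but bearing the target need not mean lasting loss from an expanding graft. The contaminants should disappear while MAIT frequency and subset balance end up much the same. As support is thin, I will count all three subsets alongside untreated recipients.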